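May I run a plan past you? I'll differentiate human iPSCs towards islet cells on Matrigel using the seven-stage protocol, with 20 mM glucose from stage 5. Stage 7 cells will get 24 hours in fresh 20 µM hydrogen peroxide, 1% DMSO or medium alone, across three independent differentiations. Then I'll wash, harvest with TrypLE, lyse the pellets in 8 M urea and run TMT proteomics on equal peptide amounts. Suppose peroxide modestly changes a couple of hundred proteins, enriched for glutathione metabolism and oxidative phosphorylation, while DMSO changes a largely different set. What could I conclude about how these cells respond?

Let's walk through what touches these cells, starting with the peroxide and its medium. The usual base medium contains pyruvate, which consumes peroxide, and stage 7 recipes often add N-acetylcysteine and Trolox. With about 1 mM pyruvate, we would estimate a peroxide half-life of roughly five to ten minutes, and the cells clear it too. So we are probably giving a short pulse and looking a day later. That fits a modest response, although it limits what we can say about sustained stress. The high glucose and Matrigel set the background in every arm, so they can't create the difference by themselves.

Could we be measuring death? Beta cells are sensitive to oxidants, but a brief 20 µM dose in this medium is mild, and 1% DMSO is usually tolerated for a day. Washing removes most detached dead cells. To explain the result through selective survival, we would need a substantial loss of one population, which should move its identity markers together. That seems unlikely, and we can check it in the same dataset alongside cell counts.

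DMSO scavenges hydroxyl radicals, but it also affects membranes, transcription and differentiation. We should therefore treat it as a separate perturbation and compare each treatment with medium alone. At harvest, TrypLE clips surface proteins, and warm urea can carbamylate the amines that TMT needs. With matched handling and fresh, cool urea, these effects are shared and would not plausibly create a glutathione signature. Equal peptide loading gives us relative abundances, and TMT tends to compress the differences.

We can conclude that these cultures respond to a mild peroxide dose with modest changes in glutathione-related and mitochondrial proteins, consistent with redox adaptation, and that DMSO produces a largely distinct response. This describes the mixed stage 7 population a day after dosing. Assigning it specifically to beta cells, or claiming altered respiration or glutathione levels, would need direct measurements.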